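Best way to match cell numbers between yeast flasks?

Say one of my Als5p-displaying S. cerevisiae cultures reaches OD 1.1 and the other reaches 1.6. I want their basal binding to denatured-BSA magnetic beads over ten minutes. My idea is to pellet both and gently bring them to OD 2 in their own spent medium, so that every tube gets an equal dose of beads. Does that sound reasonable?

Adjust the bead dose and leave the cells in suspension. Pelleting Als5p yeast once and gently resuspending them boosts initial adhesion and aggregation by around 70%, even when the medium stays the same. Your matched samples would no longer show basal binding.

Include 50 mM MOPS, pH 5.5, in the selective galactose growth medium so that it doubles as assay buffer. Both of your densities are suitable. Count each culture, gently take three 1 ml aliquots straight from each flask, and give every aliquot one bead per ten cells.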